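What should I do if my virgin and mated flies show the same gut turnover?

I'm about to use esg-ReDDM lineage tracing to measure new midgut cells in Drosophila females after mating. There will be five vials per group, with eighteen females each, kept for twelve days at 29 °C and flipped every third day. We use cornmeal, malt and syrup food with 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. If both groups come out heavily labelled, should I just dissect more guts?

Adding more guts is most people's first move, and it helps with noise. It cannot correct something that raises turnover throughout your control group.

On the recipe you describe, one facility's vials of virgin Drosophila females repeatedly get a mucous film over the food. The film probably drives renewal upward, although it remains unproven that this hides a mating effect. You can find out whether it matters for you as follows.

1. Set up several vials of each group exactly as planned, with eighteen females, 29 °C and flips every third day. Look at the food daily for all twelve days, including just before you discard a vial, and note film separately for each group. This is the most valuable step and costs almost nothing. If you find none, carry on with your food.

2. If you find film, make a batch with Nipagin doubled to 3 g per litre of water. Treat this workable recipe as a candidate. Run virgin and mated females on it and on your regular food simultaneously, with the same solvent content in each.

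3. Record film and the fraction of newly made cells. Average the guts from each vial and use those averages as your replicates.

4. Check what the extra preservative does to the flies. Compare survival and egg laying, and compare labelling across the foods using mated vials that have no film.

5. If film and virgin labelling both decrease without side effects, put both groups on the new recipe. If film vanishes but labelling is unchanged in both groups, film is an unlikely explanation for your baseline. If film survives or side effects show up, try flipping everyone onto fresh regular food every day or two, and check again.

Should any run have film in the virgin vials alone, repeat it on film-free food, even if it shows the increase you hoped for.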